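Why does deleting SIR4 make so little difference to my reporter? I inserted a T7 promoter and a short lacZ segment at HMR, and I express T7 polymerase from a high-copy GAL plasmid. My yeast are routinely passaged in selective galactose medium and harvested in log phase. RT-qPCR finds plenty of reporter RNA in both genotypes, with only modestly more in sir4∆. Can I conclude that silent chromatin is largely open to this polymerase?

You cannot conclude that yet, because passaging in galactose gives the polymerase generations to get past the barrier. A locus that initially represses it a hundredfold or better can look almost open after that treatment.

Return to stocks that have never been induced. Grow triplicates at 30°C under selection in 2% raffinose, dilute to OD600 0.15, and let them reach 0.7. Withdraw a sample, add galactose to 2%, and snap-freeze further samples 0.5, 1, 2, 4 and 8 hours later. Top up with warm inducing medium to keep the density steady.

Reverse-transcribe total RNA with random primers, normalize lacZ to a control gene, and take the sir4∆ value over the SIR+ value at each time. Look for the window, usually around two hours, when sir4∆ is high and SIR+ has hardly moved. It may differ for your construct, so report the time you use.

Also confirm matching polymerase levels by blot, measure background without polymerase, and check your detection limit with diluted sir4∆ RNA. Your present samples remain useful as a measure of long-term escape.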